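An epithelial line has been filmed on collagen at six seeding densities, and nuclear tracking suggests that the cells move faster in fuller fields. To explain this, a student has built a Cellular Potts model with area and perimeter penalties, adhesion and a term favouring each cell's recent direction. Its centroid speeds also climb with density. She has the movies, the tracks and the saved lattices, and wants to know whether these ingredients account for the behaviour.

Start from how a simulated speed is produced. A cell is the set of pixels carrying one label, its position r is their centroid, and its speed is |r(t+Δt) − r(t)|/Δt. Nothing in that definition requires the pixels to touch, and area and perimeter penalties do not guarantee that they will.

Propulsion rewards pixel copies that shift the centroid forward. In open space, the whole cell can advance. In a crowd, where it should be blocked, it may collect the same reward by breaking up and slipping through its neighbours. Crowding can therefore inflate speed while the tracks look normal. Every replicate shares these rules, so agreement between runs cannot reveal the fault.

The checks follow from this reasoning.

1. Since centroids discard shape, view dense runs with each cell coloured separately. Count connected components per label, joining across periodic boundaries. Plot f = (cells with more than one component)/(all cells) against density.
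2. Since splitting is the suspected cause, forbid it. Rerun every density with a connectivity constraint and no other change. This is the decisive comparison, because the rising curve can become a falling one.
3. Since the constraint rejects moves, confirm that lone cells still migrate realistically, and recalibrate if needed. Repeat across plausible propulsion strengths and contact energies, as the artefact's size and range are not established.
4. If the rise vanishes with the fragments, treat it as an artefact. If it remains, remove ingredients in turn to find its source.
5. Since speed alone can mislead, compare persistence too. Match each field's observed density, discard equilibration and take Δt long enough to suppress jitter, such as 50 Monte Carlo steps. For unit directions e, compute C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) without lag zero, and inspect the fit. Speed rising without τp rising is a warning.

Even a match in intact cells shows only that the ingredients are sufficient.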